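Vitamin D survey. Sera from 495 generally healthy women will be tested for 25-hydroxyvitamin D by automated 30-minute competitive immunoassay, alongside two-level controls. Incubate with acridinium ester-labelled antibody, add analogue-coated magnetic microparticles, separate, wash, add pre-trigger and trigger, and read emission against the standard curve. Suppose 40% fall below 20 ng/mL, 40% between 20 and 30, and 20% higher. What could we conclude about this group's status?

Let's follow one molecule of 25-hydroxyvitamin D. It leaves the vein held by vitamin D binding protein and stays there through clotting, spinning and waiting in the rack. It is stable in serum, and its circulating half-life of roughly two to three weeks means that it still represents the woman's recent supply when it reaches the analyser.

Over the first minutes, the assay reagents release it from its carrier and the labelled antibody binds it. Could it stay trapped and go uncounted? Incomplete release matters most when binding protein is unusually high, as in pregnancy. In generally healthy women we expect a modest bias, which would move some borderline results. To bring the share below 30 ng/mL down to half, a median reading of roughly 22 or 23 would have to be truly 30. That requires under-reading by about a quarter, which is unlikely with a properly calibrated assay.

Next the particles arrive and capture antibody that our molecule and its neighbours have left unoccupied. Could bilirubin absorb the blue flash and so mimic a higher vitamin D level? The magnet holds the particles while the serum, including its pigment and our molecule, is washed away before the trigger is added. Bilirubin is present during binding, but healthy women generally have about 1 mg/dL or less, whereas interference usually requires marked jaundice. The light should therefore faithfully record how much antibody was occupied, with less light meaning more vitamin D.

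With controls in range, we can conclude that low vitamin D status is common in this group at the time of sampling. About 198 women are deficient by the commonly used 20 ng/mL cutoff, 198 are in the range often called insufficient, and 99 are above 30. We should report both 40% below 20 and 80% at or below 30, since some guidelines regard 20 as adequate.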